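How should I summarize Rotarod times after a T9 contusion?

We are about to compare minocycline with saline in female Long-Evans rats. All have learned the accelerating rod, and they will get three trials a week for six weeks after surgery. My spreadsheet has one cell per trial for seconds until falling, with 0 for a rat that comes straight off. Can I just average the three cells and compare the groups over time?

Best answer: Add an "attempted?" column first. Even well-trained rats may stop trying after injury, possibly a third to half of them. Entering those as zeros adds variance and shrinks group differences.

T9 injury spares the forelimbs, so define trying now as forepaw grasping with effort, judged blind. Trying but falling immediately earns 0 s. Otherwise, check for pain, rest the rat and retry twice, then leave persistent refusals blank. Average attempted trials, report refusals by group and week, and rerun with refusals as zeros. This criterion is unvalidated, so have someone else check videos.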